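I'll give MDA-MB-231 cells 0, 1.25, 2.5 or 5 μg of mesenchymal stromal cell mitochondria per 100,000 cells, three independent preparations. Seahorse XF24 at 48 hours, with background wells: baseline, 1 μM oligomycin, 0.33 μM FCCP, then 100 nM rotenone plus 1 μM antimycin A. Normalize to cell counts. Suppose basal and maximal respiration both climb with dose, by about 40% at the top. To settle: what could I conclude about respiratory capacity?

Let's ask whether the added mitochondria could change what 0.33 μM FCCP does. In roughly 0.6 mL, we have 200 pmol. Even if a well retained the whole 5 μg, that is only around a nanolitre of lipid. Allowing several-thousand-fold partitioning into it, we lose about one percent of the FCCP, so depletion is negligible.

Could the optimum still shift? Cells with more respiratory machinery might need more uncoupler, but then we would underestimate the treated groups and shrink the effect. To manufacture the rise, FCCP would have to work progressively better with mitochondrial dose, by about 40%. We have little reason to expect that, and basal respiration, measured before any FCCP, climbs equally.

Could leftover extracellular mitochondria supply the signal? After 48 hours in warm medium with millimolar calcium, followed by a change into assay medium, they should contribute very little.

So, after subtracting the rotenone and antimycin residual, we can conclude that treatment raises respiratory capacity per cell dose-dependently, by about 40% under these conditions. An FCCP titration in control and top-dose cells would refine the absolute ceiling. Spare capacity rises in absolute terms while the maximal-to-basal ratio stays similar, and we cannot yet say whether donor or host mitochondria do the extra work.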